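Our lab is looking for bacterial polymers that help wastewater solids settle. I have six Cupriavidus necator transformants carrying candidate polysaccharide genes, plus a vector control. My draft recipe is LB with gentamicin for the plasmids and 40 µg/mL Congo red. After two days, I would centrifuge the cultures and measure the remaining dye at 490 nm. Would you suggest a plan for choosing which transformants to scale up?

Change the recipe so that only the starter cultures receive gentamicin. The drug can make Congo red insoluble, so your centrifuge would remove dye that no polymer had bound. Matching the antibiotic in a sterile control is unreliable because cultures may precipitate a different amount.

Spin down the starters, resuspend them in plain LB, and inoculate at equal density. Make every assay tube gentamicin-free, including the sterile dye reference (C) and undyed cultures (B). From each sample reading (S), calculate 100 × [1 − (S − B)/C], and choose transformants by percent bound relative to biomass.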